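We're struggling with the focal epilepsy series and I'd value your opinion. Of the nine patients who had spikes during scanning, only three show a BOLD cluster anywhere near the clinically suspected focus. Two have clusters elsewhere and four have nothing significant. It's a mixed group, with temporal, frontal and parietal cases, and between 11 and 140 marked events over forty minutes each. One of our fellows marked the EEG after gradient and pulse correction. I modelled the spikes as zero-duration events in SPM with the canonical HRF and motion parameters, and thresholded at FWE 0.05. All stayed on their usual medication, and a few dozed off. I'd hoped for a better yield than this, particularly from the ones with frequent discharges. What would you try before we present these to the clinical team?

I'd review the EEG marking first, then relax the HRF assumption. Three concordant results in nine is disappointing but not unusual with a canonical model and a strict threshold.

Have an experienced epileptologist check the events against each patient's clinical EEG, starting with the frequent spikers. Residual pulse artefact and sleep transients are easily marked as spikes, and missed spikes contaminate the baseline. Average the events to confirm the expected topography, model different spike types separately, and give bursts their real durations.

Next, fit HRFs peaking at about 3, 5, 7 and 9 seconds, correcting for the extra tests, or use temporal and dispersion derivatives with an F test. Look at negative responses too. Plotting the event-related time course in the suspected focus quickly shows whether timing is the problem. Add regressors for abrupt movements and sleep periods, and check for signal dropout in the temporal cases.

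Also confirm that each suspected focus lies inside the patient's SPM mask. EEG cables may darken nearby cortex enough for the default mask to exclude it, leaving it untested. If the mean image shows usable signal there, refit with a lower masking threshold and an explicit brain mask. If not, report that region as not assessable.

Apply one statistical threshold to everyone, such as voxelwise p < 0.001 with cluster correction, and label anything weaker as exploratory. For patients with few events, try a regressor based on how closely the scanner EEG matches their clinical spike topography, or rescan.

Present each case with its event count and strongest cluster. Distant clusters may reflect propagation or, if default mode deactivations, a nonspecific response, and a null map doesn't argue against the suspected focus.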